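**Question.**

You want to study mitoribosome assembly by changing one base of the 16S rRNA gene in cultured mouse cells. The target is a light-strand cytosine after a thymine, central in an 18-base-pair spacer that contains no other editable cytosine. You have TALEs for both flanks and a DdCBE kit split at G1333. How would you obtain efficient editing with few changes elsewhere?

**Model answer.** Bystander edits within the spacer are little concern, since it offers no other substrate.

The open decision is how to distribute two different enzyme fragments between two anchors. Such arrangements can favour different DNA strands, probably because the rebuilt enzyme faces the helix differently. Here, choosing at random risks favouring the heavy strand and leaving too few mutant ribosomes to study.

The direction is an empirical rule: the C-terminal half belongs on the TALE recognizing the strand opposite the target. Therefore fuse G1333-C to the heavy-strand TALE and G1333-N to the light-strand TALE. Evidence for light-strand targets is thin, so confirm against the reciprocal in sorted cells after a week.

Then compare mean cytosine-to-thymine frequency at non-target mitochondrial positions with that in untreated cells. If it is high, insert a hammerhead ribozyme between the stop codon and polyadenylation signal, link the monomers with T2A, or do both, which can reach background. Recheck on-target editing, which may also fall.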